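A signal with two sources overstates whichever one gets all the credit. Some fluorescent voltage sensors are read as a ratio of two channels. Compartments inside the cell, probably because they are acidic, glow in the denominator channel without reporting surface voltage. The whole-cell ratio falls, and the cell seems more depolarized than it is.

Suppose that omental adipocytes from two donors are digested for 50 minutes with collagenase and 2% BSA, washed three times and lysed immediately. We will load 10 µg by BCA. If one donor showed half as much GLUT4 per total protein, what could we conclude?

This ratio also has an unselective denominator, so anything extra counted there will depress it.

| Part | Imaging | Blot |
|---|---|---|
| Intended reference | Surface fluorescence | Cellular protein |
| Also counted | Internal glow | Residual BSA |
| False reading | Depolarization | Low GLUT4 |

We could not conclude that expression differs. If albumin made up half of one sample's protein and little of the other's, identical cells would give this result.

Remember that three washes do not reliably remove BSA, and that antibodies can bind it at 60–65 kDa, near GLUT4 at 54 kDa. Probe both samples for albumin and distrust bands that track it. For cells going straight to lysis, omit BSA from digestion and washes alike, which on limited evidence costs no yield.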